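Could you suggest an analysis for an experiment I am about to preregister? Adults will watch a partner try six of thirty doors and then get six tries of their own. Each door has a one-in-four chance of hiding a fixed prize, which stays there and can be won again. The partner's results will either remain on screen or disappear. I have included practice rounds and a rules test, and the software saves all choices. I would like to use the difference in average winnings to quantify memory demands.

Make individual strategy a primary outcome. When results disappear, a minority may repeat all six doors, losers included, despite your practice rounds. Average winnings would make their accurate location recall resemble forgetting. Evidence on how often this happens is thin, so estimate it in your sample.

Give both conditions the same spread of zero to six demonstrated wins. Record winning doors omitted (M) and losing doors repeated (F), and plot both by participant and by partner success.

Preregister a copier as someone who repeats the entire set on at least half the trials containing a demonstrated loss. Define an avoider as someone who skips it entirely on at least half those containing a win. Compare prevalence across conditions, with alternative cutoffs as a check. Remembering four winners and guessing twice matches by luck only once in 325 trials.

Your expected loss is 0.75M + 0.25F. Report its condition difference for the full sample, then descriptively without copiers. Substantial shrinkage points to that subgroup. To learn why they copied, finish by probing doors and outcomes separately and asking what they intended.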